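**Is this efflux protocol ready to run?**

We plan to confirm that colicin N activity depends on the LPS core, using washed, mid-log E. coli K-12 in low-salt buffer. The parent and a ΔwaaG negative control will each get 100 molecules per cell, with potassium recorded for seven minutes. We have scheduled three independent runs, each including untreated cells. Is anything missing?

**Best answer**

You are letting a mutant stand for "no receptor", which can mislead when a mutation only lowers the amount of something abundant. That requires a surviving route to the product. ΔgalU probably has one: it loses an enzyme supplying UDP-glucose, yet releases potassium almost normally, which makes the LPS glucose look unnecessary.

Your deletion, however, removes the transferase that attaches that glucose, so available precursor cannot help. At your dose and duration, ΔwaaG gives no efflux. It is partly sensitive in growth assays, but a control is judged in the readout you actually use.

Go ahead. Let the cells reaccumulate potassium for about five minutes, and add colicin a minute after the baseline settles. Zero the traces at addition, subtract untreated drift, and compare initial slopes.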